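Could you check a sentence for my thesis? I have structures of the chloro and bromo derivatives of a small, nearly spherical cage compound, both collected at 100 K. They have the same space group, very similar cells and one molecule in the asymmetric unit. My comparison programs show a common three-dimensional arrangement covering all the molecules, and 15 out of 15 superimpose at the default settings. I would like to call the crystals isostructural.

A 15-molecule overlay can mislead when molecules are so long or flat that the cluster stays inside one double layer and never samples the stacking. Yours are nearly spherical, so that cluster surrounds the central molecule on every side, and the default is adequate. XPac's ability to report 3-D similarity from alternate molecules is no concern either, since your shared arrangement covers them all. Go ahead and call the crystals isostructural. Quote the 15 of 15 match with its root-mean-square deviation, and give the atoms and tolerances you used.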